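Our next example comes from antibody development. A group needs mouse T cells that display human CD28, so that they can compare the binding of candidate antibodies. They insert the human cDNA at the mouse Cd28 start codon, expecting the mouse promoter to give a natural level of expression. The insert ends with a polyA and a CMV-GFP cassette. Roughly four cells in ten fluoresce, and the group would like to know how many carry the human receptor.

Ask which promoter produced the signal. CMV made the GFP, and it can do so while the mouse promoter delivers essentially no human protein. An internal promoter may suppress its upstream neighbour, even beyond a polyA. Good antibodies would then appear not to bind. We have little evidence on how often this happens, and some loci are unaffected, so the group must look.

They should stain with an established antibody specific for human CD28, because mouse protein from unedited alleles could otherwise hide failure. Unedited and donor-only mouse cells give the background, and human T cells give a reference intensity. The background-corrected receptor-positive fraction, divided by the green fraction, must be near one before GFP counts for anything.

If it falls short, junction PCR with one primer outside the homology arm separates poor targeting from silent insertions. For silent insertions, they should delete the cDNA's stop codon, the intervening polyA and CMV, and join the receptor to GFP through P2A. Both proteins then come from one message, and they can verify this by staining again.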